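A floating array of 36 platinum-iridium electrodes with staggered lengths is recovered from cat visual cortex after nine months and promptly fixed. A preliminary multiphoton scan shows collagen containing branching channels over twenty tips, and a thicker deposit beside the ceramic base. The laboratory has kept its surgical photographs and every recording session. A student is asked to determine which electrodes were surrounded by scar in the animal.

**1. The natural first move is to count collagen-covered tips, perhaps after erasing the channels. Why does this fall short?**

Normal pia contains fibrillar collagen and gives a second-harmonic signal, as scar does. It can detach with the device and cover tips that had been in cortex, so all twenty could be misclassified. The channels are probably vessels. Erasing them leaves the surrounding membrane in the count and removes the landmarks that could identify it.

**2. How can the student establish what the covering is and when it reached the tips?**

Before cleaning, collect tiled second-harmonic stacks of the entire device, and inspect the base, shafts and tips from the side. Trace the vessels from the tip-facing view. Use a photograph of the seated array to place its grid on a photograph taken before insertion. Mirror the traces, since the views face opposite ways, and superimpose them. Shared vessel paths indicate original pia. This approach rests on little evidence, so test whether deliberately shifted and rotated traces agree less well.

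Pia on a tip could mean either that the tip never pierced it or that it moved there later. Large spikes from that electrode support penetration, with displacement at removal. Include the last sessions, because meningeal growth can gradually raise an array. Poor recordings leave both explanations open.

**3. What should be reported as fibrosis?**

Apply a nuclear stain and look separately for new growth, since scar can accompany pia. Densely cellular collagen spreading from the base along the shafts without clear vessels is suggestive, though not proof. List adherent tissue per electrode as pial, probably fibrotic or unresolved. Exclude pial tissue from fibrosis scores, and see whether including unresolved electrodes changes the conclusion. Without traceable vessels or a usable photograph, report collagen-rich adherent tissue whose origin and position in the animal are unknown.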